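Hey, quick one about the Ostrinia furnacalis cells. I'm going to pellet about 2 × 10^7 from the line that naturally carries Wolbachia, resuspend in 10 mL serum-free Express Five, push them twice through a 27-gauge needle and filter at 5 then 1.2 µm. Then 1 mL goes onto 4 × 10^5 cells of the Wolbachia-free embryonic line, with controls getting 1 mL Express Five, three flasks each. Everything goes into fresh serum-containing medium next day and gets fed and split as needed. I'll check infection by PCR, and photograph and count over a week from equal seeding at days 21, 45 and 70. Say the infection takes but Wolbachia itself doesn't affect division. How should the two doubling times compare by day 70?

The needle breaks open some donor cells, and the filters hold back intact cells and nuclei while letting Wolbachia through, along with soluble proteins and small debris. So your treated flasks get a dose of lysate that the controls don't, which could briefly stress or stimulate them.

Could that last until day 70? You change the medium the next day and keep splitting, and even ten 1:3 splits would dilute the remainder roughly 60,000-fold. A lasting effect would need something that replicates, such as a virus that the donor carries, the recipient lacks and that also alters growth, and nothing you've described points to one. The 1.2 µm filter makes donor cells taking over very unlikely, and reseeding equally for each count removes any early difference in cell number.

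So I'd expect essentially the same doubling time in both groups by day 70, within the scatter of your three flasks. Take the slope of log cell count over the exponential part of the week, and an early setback should have left no trace.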